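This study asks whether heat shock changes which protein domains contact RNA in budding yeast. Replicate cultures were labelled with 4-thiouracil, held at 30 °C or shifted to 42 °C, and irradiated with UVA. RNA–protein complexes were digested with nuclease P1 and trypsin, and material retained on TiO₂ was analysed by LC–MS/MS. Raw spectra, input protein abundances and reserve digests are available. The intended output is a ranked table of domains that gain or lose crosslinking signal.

**Identification.** Every search will contain the mononucleotide diphosphate, 4-thio-UMP − H₂S + HPO₃ (+385.9916 Da), together with the monophosphate (+306.0253 Da). This is the most consequential setting. P1 specificity predicts only one phosphate per nucleotide, but the diphosphate can supply the largest group of identifications. Without it, domains could be ranked on sparse evidence or missed altogether, even with dinucleotides included.

**Optimisation.** A pilot spanning both temperatures will evaluate C, U, A and G extensions (total shifts of +611.0666, +612.0506, +635.0778 and +651.0727 Da), additional HPO₃ (+79.9663 Da) and H₂S retention (+33.9877 Da). Only well-supported additions will be retained. All residues will be eligible, and three missed cleavages will be allowed. Adducts will be treated as cleavable, with whole-adduct, phosphate-loss, base-only (+94.0167 Da) and bare fragments as candidates. We will fix the combination yielding the most spectrum matches at 1% false discovery rate.

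**Phosphate placement.** Protein phosphorylation will be excluded from the crosslink search. Heat shock alters phosphorylation, however, and a monophosphate adduct on a phosphopeptide exactly mimics the diphosphate's mass. Accepted sites will therefore need several ions showing that any serine, threonine and tyrosine residues are free of phosphate. Reserve digests from each temperature will also receive lambda phosphatase, which has little activity on nucleotides. A separate count of ordinary phosphopeptides will verify the treatment. Persistence of diphosphate matches will support placement on the nucleotide for the class, whereas their loss will prompt reassessment as phosphopeptides.

**Comparison.** We will report adduct frequencies by condition, because the diphosphate's origin is unsettled and its predominance rests on a single laboratory's work. Matching peptide–adduct signals will be compared across replicates, adjusted for protein abundance and summarised by domain. Domains will be ranked by their change, with correction for multiple testing.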